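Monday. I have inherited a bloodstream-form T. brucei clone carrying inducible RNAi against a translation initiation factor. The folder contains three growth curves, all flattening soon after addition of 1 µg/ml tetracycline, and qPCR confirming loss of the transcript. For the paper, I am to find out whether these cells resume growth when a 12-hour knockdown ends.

The natural first move is to induce as before, wash and count. But what would a flat curve mean? That dose could be hundreds of times more than necessary, and leftover drug might keep the knockdown going. Such washout failure is unproven, but I couldn't exclude it.

So the dose comes first. I'll use doxycycline, although it binds the repressor more tightly. Around 300 pg/ml can arrest fully yet permit recovery, while tetracycline takes about 2 ng/ml and is said to be less consistent. That guidance rests on one VSG line, so I need my own titration.

Using tetracycline-free serum, I'll set up 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml beside our usual induction. I want the lowest dose that matches it every time.

Then I'll pulse for 12 hours, wash in 20 ml, keep selection on, and follow counts and mRNA for at least three days. Any regrowth needs reinduction to check for escape, and dilution plates set up at washout will tell me what fraction recovered.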